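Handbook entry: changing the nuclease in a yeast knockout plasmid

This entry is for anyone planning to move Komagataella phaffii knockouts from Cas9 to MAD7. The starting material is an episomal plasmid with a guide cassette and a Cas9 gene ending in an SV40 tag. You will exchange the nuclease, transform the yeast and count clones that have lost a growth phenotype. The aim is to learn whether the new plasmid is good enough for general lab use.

A clone scores as disrupted when the nuclease reaches the nucleus, cuts, and leaves a break that is repaired wrongly. The count therefore reflects the whole construct, including its nuclear localization signal. Human-codon MAD7 with the inherited SV40 signal disrupts GUT1 in only a few percent of transformants on average. With the signal from the yeast's Set7 protein, expect more than half. Set7 might keep nuclear MAD7 tolerably low.

1. Replace SV40 with one C-terminal Set7 signal. This is the step that a simple nuclease exchange misses, and it matters most.
2. Use a human-codon gene, and retest after any recoding. Human-codon versions vary up to about fourfold, and a host-optimized gene can fail even with Set7.
3. Pick at least two targets beside TTTN motifs, since some guides fail and CTTN sites barely work at GUT1. Spacers of 21 nucleotides in the gene's first quarter are a workable choice.
4. Electroporate 100 ng of circular plasmid carrying a validated GUT1 guide. A proven guide lets you judge the nuclease construct itself.
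5. Grow about 40 transformants in rich medium and stamp them onto buffered minimal plates with 1% glycerol. After 48 hours at 28 °C, divide poor growers by clones stamped. This gives the disruption rate, because growth on glycerol needs GUT1.
6. If editing or colony yield is low, run a Cas9 control to check the procedure. Try another coding sequence with both signals, which may restore activity.
7. Sequence clones before banking them. About a third of MAD7-edited genes carry in-frame changes.

Keep Set7 for other loci and promoters in this yeast, where it should also help, although editing elsewhere is often much lower. Compare signals before converting another host or nuclease, and leave efficient SV40 constructs alone. Use Cas9 for routine knockouts where licensing and sites allow, and otherwise build human-codon MAD7 with Set7.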